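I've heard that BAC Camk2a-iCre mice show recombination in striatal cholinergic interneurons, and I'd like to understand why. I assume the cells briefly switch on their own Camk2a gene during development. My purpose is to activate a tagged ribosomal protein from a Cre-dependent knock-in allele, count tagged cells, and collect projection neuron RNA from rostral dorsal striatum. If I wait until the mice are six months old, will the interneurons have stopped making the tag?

No, they will keep making it. This line recombines in roughly 80% of those interneurons by four to five weeks, and the change to the DNA is permanent. Your tag no longer needs Cre once the allele has been switched.

Cre clearly acts in the interneurons or their precursors, but it isn't known whether this reflects native Camk2a activity or ectopic expression of the transgene, or whether it is brief or sustained. Your explanation is one possibility, and waiting would not help under any of them.

Expect interneuron transcripts in the pull-down. Although these cells account for under 2% of striatal neurons, a transcript abundant in them could be wrongly credited to projection neurons. When you count tagged cells, co-stain for choline acetyltransferase (ChAT), using Cre-negative littermates to set background, and report the fraction of ChAT-positive cells carrying the tag.

Describe the RNA as coming from a mixed population, and localize each important transcript by in situ hybridization alongside ChAT before assigning it to projection neurons.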